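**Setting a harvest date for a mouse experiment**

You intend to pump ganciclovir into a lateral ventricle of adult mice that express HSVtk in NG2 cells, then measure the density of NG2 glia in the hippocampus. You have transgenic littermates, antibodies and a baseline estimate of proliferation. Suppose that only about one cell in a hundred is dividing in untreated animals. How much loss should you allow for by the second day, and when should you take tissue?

The usual forecast scales killing to the baseline division rate, but that rate only describes tissue in which the killing has not begun. In adult male NG2-HSVtk rats, under 1% of NG2 glia divide at rest, yet continuous intraventricular ganciclovir (10 mg/ml, 1 μl/h) clears over 99% from the hippocampus in two days, with heavy neuronal damage. Probably each round of deaths prompts survivors to divide, making them vulnerable too.

That speed and completeness are not established for mice, and results differ between labs, so measure depletion before fixing the schedule.

**What to do**

1. Infuse transgenic littermates with either your intended ganciclovir regimen or vehicle for two days.
2. Stain the hippocampus for NG2 and Olig2. Score double-positive cells, because NG2 alone also marks pericytes.
3. On the infused side, calculate percent depletion as 100 × (1 − treated density / vehicle density).
4. Examine the neurons in neighboring sections.

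Book this two-day pilot first, and let its counts set the harvest date for the main cohort.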